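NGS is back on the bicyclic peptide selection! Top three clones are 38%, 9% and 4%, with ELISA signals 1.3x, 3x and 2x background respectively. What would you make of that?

The 9% clone is your best lead, the 4% clone is a maybe, and the 38% clone could be a fast grower, a background binder or a real binder too weak for ELISA. None is convincing yet, since 1.3x is essentially noise and I'd want a reproducible 5x or so. However, ELISA also reflects titer, display and cyclization efficiency, so modest signals can hide useful binders.

I'd work through it in this order:

1. Cluster the top few hundred sequences by motif in each loop, and compare with earlier rounds and a no-target selection. An enriching family is stronger evidence than one abundant sequence, and the best binders may be below 1%. Flag missing or extra cysteines, and known streptavidin-binding motifs if you used it for capture.

2. Repeat the ELISA with these three and 10 to 20 family representatives at matched titers, using dilutions from about 10^11 to 10^8 phage per mL. Include capture reagent alone, an unrelated protein and an irrelevant phage. A known ligand or conformation-sensitive antibody will show whether poor target quality is keeping every signal low.

3. Compare each clone with and without the cyclization linker. Dependence on the linker supports binding by the bicycle, while equal or better signal without it suggests that a disulfide or linear form binds.

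4. Compete with soluble target at about 1 to 10 µM, or with a known ligand. A clear drop is good evidence of specificity, even from a 3x signal.

5. Synthesize the best five to ten with the same linker and measure binding by SPR or fluorescence polarization. Include the 38% clone if it enriched early, competes or belongs to an enriching family.

If your display is multivalent and all hits are tens of micromolar or worse, consider maturing the 38% clone alongside your best binder even if it fails SPR. Avidity can enrich binding that both assays miss, and a weaker parent sometimes improves further. It's a gamble, so require early enrichment and target-dependent recovery.

If nothing holds up, return to the round before that clone took over. Reselect with negative selection, alternating capture surfaces and shorter amplification, and sequence a no-target arm alongside. Ranking by the ratio of target to no-target reads is usually much more informative than abundance.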